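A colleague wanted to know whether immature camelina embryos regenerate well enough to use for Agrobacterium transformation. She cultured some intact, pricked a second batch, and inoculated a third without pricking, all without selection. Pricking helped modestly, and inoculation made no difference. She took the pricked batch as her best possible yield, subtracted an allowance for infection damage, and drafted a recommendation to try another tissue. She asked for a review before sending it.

The recommendation is premature, because no batch was both pricked and inoculated. Inoculation can do nothing for intact camelina embryos yet more than double shoot formation in pricked ones, so her supposed maximum may be far too low. She should inoculate immediately after pricking, using at least three dishes of 20 embryos, alongside pricked-only and pricked, mock-inoculated controls. All should receive Timentin and no hygromycin. Support for this boost is still preliminary, so her own ten-week count of shoots per starting embryo in the combined treatment should decide the matter.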